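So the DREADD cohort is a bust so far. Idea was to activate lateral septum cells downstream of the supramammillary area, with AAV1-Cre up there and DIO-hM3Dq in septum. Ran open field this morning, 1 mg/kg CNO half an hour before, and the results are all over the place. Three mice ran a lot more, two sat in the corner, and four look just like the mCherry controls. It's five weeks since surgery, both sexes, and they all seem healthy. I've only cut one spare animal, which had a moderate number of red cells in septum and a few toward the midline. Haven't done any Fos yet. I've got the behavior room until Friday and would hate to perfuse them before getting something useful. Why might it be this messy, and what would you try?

My best bet is that different mice express hM3Dq in different cells, though one session can't establish that. These are the causes I'd consider, likeliest first.

1. Expression may vary in amount and location. The midline cells could be medial septum, where activation can drive running, while lateral septal activation can promote avoidance. Septal neurons also project to the supramammillary region, so AAV1-Cre may have labeled some retrogradely. The nonresponders may simply be misses. Only histology on each mouse will sort out placement.
2. A first open field is noisy, and sex, test order and handling all contribute. Check those against today's results and the spread in your controls, then compare each mouse with itself.
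3. The dose may be wrong for some mice. Review the corner sitters' videos for freezing or seizure-like arrest, and drop to 0.3 mg/kg if they look abnormal. I wouldn't raise it before seeing expression.

Before Friday, run every mouse, including controls, once with saline and once with freshly made CNO at 1 mg/kg. Counterbalance the order and leave 48 hours between sessions if you can, or 24 if necessary. Keep the lighting dim and the time of day fixed. Record 20 to 30 minutes of baseline, inject, and record another hour, scoring distance, immobility and center time in five minute bins. If the same mice run or freeze again only on CNO, the differences are probably real. If they do it on saline too, or swap categories, you're mostly seeing behavioral variability.

Losing the room doesn't force you to perfuse, and Fos can wait until next week. Give CNO in the home cage and perfuse about two hours later. Blind to behavior, map mCherry and Fos in lateral septum, medial septum and diagonal band, and check the Cre injection site. Set exclusion criteria first, and treat any match with behavior as exploratory with nine mice.

If spread is the problem, use smaller, more lateral septal injections next time, around 100 nL. AAV1 can label mainly downstream cells despite a return projection, but that may not hold in septum, so check before another cohort. Put anterograde and conventional retrograde tracers into the supramammillary site in a few mice, and see whether your mCherry pattern follows the terminals or the retrogradely labeled cells. This only indicates direction if those patterns differ within your septal injection's spread.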